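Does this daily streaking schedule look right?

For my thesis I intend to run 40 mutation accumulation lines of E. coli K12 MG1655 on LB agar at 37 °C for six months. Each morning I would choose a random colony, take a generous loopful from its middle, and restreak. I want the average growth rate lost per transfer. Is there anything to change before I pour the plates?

The loopful from the middle is what needs changing. With your strain, medium and schedule, repeatedly picking centers yields lines that grow more slowly, and survive heat and ethanol better, than lines picked from edges. The differences persist through freezing and regrowth, so your estimate would partly reflect where you put the loop.

It is tempting to think that a colony founded by one cell is the same throughout. However, it develops nutrient and oxygen gradients as it grows. The edge may select for fast growth and the center for stress survival, or starved central cells may acquire more or different mutations. Choosing the colony at random does nothing about position within it, and switching to the edge just favors another region. Mixing the whole colony standardizes sampling under either explanation, because cells are drawn in proportion to their abundance.

Expect growth rates between those of center and edge lines. That does not make them unbiased, since even random whole-colony sampling over-represents beneficial mutations in simulations. Describe your result as the loss per transfer under this protocol:

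1. Start all 40 lines from a single colony, and freeze that ancestor.
2. Put a dot on each plate before spreading. The colony nearest the dot is the one you transfer, whatever it looks like.
3. Harvest at one fixed age, which for you is 24 hours. Between 8 and 24 hours, lines passed from older colonies lose more growth rate per transfer on average, so keep the same hours on weekends.
4. Lift the entire colony into PBS, mix thoroughly, dilute, and plate for single colonies.
5. Bank every line in 25% glycerol at −80 °C every 50 transfers.

Add 40 tubes of PBS and their dilution blanks to your daily setup, and plate from whole-colony suspensions starting with the first transfer.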